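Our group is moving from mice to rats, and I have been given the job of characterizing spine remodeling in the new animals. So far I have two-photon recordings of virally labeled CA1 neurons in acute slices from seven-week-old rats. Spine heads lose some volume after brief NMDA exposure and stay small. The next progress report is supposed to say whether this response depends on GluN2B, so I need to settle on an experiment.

I need to separate a requirement for the subunit from a requirement for its current. In juvenile mice, agonist binding to GluN2B triggers shrinkage without ion flow, and Ro 25-6981 spares it despite roughly halving the synaptic response. If rats behave similarly, that allosteric drug would hand me a false negative.

I will therefore block the glutamate site competitively with conantokin-G. Slices get 2 µM peptide or vehicle for 40 minutes, continuing through a 30-minute baseline, the NMDA pulse and another hour of imaging. My endpoint is corrected integrated spine fluorescence at 50–60 minutes divided by its baseline mean, averaged per rat. Runs with baseline drift above 7% are out.

Those conditions come from young mice, so I must verify them here. I will look for about two-thirds inhibition of isolated NMDA receptor field potentials and image some slices in MK-801. If pore block stops shrinkage, ion flow probably matters and Ro 25-6981 may be useful after all. Protection by conantokin-G would implicate GluN2B, though uncertain selectivity makes genetic confirmation desirable.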